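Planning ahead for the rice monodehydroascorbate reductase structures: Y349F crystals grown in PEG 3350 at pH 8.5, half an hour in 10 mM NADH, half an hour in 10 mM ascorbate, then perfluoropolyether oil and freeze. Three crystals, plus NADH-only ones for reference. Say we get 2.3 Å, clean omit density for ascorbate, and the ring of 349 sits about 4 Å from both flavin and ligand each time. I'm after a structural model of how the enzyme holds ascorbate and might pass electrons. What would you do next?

My first question is what else could fill that density, since X-rays report electrons rather than chemical identity. Water, PEG or part of the nucleotide could, but these should also appear in the NADH-only crystals. Without bound ascorbate, I'd expect the two sets to look alike there. At 2.3 Å I can't distinguish ascorbate from its radical, but the radical is short-lived, and much of a fresh 10 mM solution should survive half an hour, even at pH 8.5.

Could phenylalanine misplace the ring? It lacks only the hydroxyl, and the ring would have to move substantially, roughly an ångström or more, to change the picture. With consistent packing near both flavin and ligand, a small adjustment seems likelier, although any hydrogen bond from that hydroxyl will be missing.

I'd go ahead and build the model, refining ascorbate's pose and occupancy against the omit maps and NADH-only reference. Then I'd restore the tyrosine hydroxyl computationally, check for clashes and hydrogen bonds, and measure the flavin-to-ligand distance. I'd present this as a product complex that suggests how monodehydroascorbate binds, with residue 349 plausibly placed to assist transfer. Comparing wild-type and Y349F kinetics would then test the hydroxyl's contribution, since proximity alone doesn't establish an electron relay.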